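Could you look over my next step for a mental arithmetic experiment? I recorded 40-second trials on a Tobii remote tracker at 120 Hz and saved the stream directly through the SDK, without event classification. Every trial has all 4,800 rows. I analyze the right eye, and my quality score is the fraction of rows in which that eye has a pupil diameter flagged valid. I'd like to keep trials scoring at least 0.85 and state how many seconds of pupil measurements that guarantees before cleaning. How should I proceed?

Most people would first multiply the score by the trial length, and with your data that is the right calculation.

It goes wrong when a score gives credit for time without a pupil measurement. SMI's tracking ratio does this by leaving blink-labeled time unpenalized, and since its blinks apparently have no duration limit, lengthy signal loss can hide behind a high score. Your stream was saved without event classification, and your score counts valid diameters in the eye you analyze. A row without a pupil lowers it whether the participant blinked or turned away.

You can carry on as you intended.

1. Keep the trials scoring 0.85 or higher.
2. Multiply each score by 40 to get measured seconds. Your cutoff guarantees 0.85 × 40 = 34 seconds, or 4,080 samples.
3. Report how many trials you dropped, along with the median and minimum measured seconds among those you kept.

In your methods section, define the score just as you did for me, and say that the 34-second minimum applies to the right eye before cleaning.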